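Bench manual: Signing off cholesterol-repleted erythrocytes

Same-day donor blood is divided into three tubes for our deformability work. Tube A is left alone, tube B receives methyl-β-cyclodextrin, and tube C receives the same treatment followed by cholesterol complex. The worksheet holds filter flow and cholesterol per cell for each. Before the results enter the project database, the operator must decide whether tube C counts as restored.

1. Confirm that C matches A in cholesterol. This establishes quantity only, as rim domains and filterability may still be lost.
2. Examine unfixed, mCherry-D4-labelled cells confocally, matching temperature and spreading because both change domains.
3. Score cholesterol domains per face by location, since overall fluorescence can persist without them. Expect rim domains in A and their loss in B.
4. Sign off only if C also matches A in domain number and percentage on the rim. No validated threshold exists, so define one beforehand from replicates of A.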